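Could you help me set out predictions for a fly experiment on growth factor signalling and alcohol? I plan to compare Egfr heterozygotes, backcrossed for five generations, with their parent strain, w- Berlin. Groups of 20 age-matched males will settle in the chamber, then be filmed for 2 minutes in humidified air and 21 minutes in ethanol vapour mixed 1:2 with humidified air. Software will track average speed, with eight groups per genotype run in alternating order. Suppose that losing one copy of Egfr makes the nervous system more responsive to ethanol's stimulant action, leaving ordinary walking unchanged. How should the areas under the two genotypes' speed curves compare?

The expected trace has a brief startle at the smell of ethanol, a lull, and then sustained hyperactivity as ethanol accumulates. If the comparison proved misleading despite matching air baselines and alternating runs, the cause would probably be something that appears only once the vapour is on.

One candidate is sedation. Flies that are more readily stimulated might also slow down sooner, giving a higher, earlier peak but an equal or smaller total area. For that to happen, the late loss of movement would have to cancel the whole earlier gain. This is a serious possibility in strong vapour, but one part ethanol vapour to two parts air is a mild exposure, at which hyperactivity should occupy most of the 21 minutes. The supposed change is also in responsiveness to stimulation, which need not bring earlier sedation. Any substantial late collapse would be visible in the traces.

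The step that the controls cannot see at all is absorption. Heterozygotes could take up a different dose from the same vapour, for instance if Egfr dosage altered body size. To erase the predicted difference, they would need to absorb enough less ethanol to offset their greater sensitivity, while greater uptake would tend to exaggerate it. However, uptake is largely passive, and backcrossed, age-matched males with one working Egfr copy should be close to the parent strain in size and structure. A large difference is unlikely. Measuring ethanol in extracts of exposed flies would support a later claim of neural sensitivity, but the prediction does not need to wait for it.

The Egfr heterozygotes should therefore have the larger area under the speed curve. The curves should overlap during the 2 minutes in air and separate after the startle, with the heterozygotes accelerating earlier, reaching higher speeds, or both. The size of the gap cannot be predicted from the information given.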